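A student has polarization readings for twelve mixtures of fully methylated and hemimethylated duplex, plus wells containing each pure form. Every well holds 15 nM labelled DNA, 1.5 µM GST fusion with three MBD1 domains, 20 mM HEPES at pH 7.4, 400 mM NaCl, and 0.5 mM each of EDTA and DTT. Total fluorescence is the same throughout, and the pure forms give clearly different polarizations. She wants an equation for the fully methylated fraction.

With excess protein at concentration R, each duplex has occupancy R/(R + Kd), which fixes its polarization. Equally bright species contribute proportionally, so a fully methylated fraction x gives P = xPfull + (1 − x)Phemi. Therefore, x = (P − Phemi)/(Pfull − Phemi).

The denominator nearly vanishes at 150 mM NaCl without competitor DNA, where tandem MBD1 binds both forms alike. Her wells already contain 400 mM NaCl and 1.5 µM protein, and her controls separate, so ordinary interpolation applies unchanged. Because outcomes vary between labs, she should check that a 1:1 mixture reads midway.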